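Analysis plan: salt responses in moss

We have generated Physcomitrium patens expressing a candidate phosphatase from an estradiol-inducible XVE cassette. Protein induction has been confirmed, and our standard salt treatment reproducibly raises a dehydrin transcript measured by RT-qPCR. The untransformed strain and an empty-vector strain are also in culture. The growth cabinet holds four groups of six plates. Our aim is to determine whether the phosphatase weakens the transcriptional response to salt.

We will give salt plus estradiol to moss lacking the phosphatase transgene in the first run, ahead of any unstressed group. Treating only the inducible strain would credit the phosphatase with anything the steroid does. Estradiol alone can dampen MEcPP-triggered stress markers in Arabidopsis. That evidence is limited and may not apply to moss, so we will measure the effect directly.

**Allocation.** Every plate will receive salt. Groups 1 and 2 will be the empty-vector strain with vehicle and estradiol, respectively. Groups 3 and 4 will be the phosphatase strain with vehicle and estradiol. Using the empty vector also accounts for activating XVE.

**Treatment.** Established tissue will receive the smallest dose and briefest exposure that dependably induce the protein. All groups will share one schedule, salt dose and solvent concentration.

**Calculation.** The plate is the unit of replication. We will compute y = Ct(reference) − Ct(dehydrin) and average within groups. The log2 effect of the induction treatment is y2 − y1. Our primary estimate, the phosphatase effect, is (y4 − y3) − (y2 − y1). We will test it as the strain × estradiol interaction in a two-way ANOVA and give its 95% confidence interval.

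**Interpretation.** An interval wholly below zero will support a weakened response, and one wholly above zero will support enhancement. Matching decreases in both strains will be attributed to the induction treatment.

**Checks.** We will verify protein induction in group 4 and compare groups 1 and 3 for leakiness or an insertion effect.

**Contingency.** Should estradiol almost erase the dehydrin response, or prolonged exposure prove necessary, we will compare independent constitutive lines with the untransformed strain.

**Scope.** We will make no claims about induction above resting levels or phosphatase action without salt. Salt-free groups with vehicle or estradiol will be included when cabinet space allows.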